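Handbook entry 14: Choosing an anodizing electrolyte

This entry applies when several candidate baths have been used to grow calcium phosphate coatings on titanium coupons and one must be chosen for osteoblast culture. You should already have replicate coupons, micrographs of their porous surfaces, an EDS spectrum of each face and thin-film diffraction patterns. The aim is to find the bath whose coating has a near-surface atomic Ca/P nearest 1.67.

Rough anodized coatings can read up to about 0.5 higher in Ca/P from above than in section. The excess varies by coating, so it can reorder the baths and cannot be calibrated away.

1. Cut coupons from every bath perpendicularly, mount in conductive resin, grind, and polish with diamond and colloidal silica. This gives flat geometry and exposes each depth.
2. Image the outer edge, because preparation can destroy it.
3. Run at least three separate metal-to-resin line scans at 12 kV, since neighboring points are not replicates. Take three points per micrometer, or ten on thin coatings.
4. Average the outermost 2 µm, omitting resin and voids, to isolate the outer layer. Narrow the window to avoid inner titania. Use 0.5 µm for coatings about 1 µm thick, expecting some mixing.
5. Divide mean calcium by mean phosphorus atomic percent for each scan, and report each bath's mean and spread.
6. Compare the ranking with diffraction, because this procedure has limited validation. Include the face-on values, since wet polishing may dissolve calcium salts.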